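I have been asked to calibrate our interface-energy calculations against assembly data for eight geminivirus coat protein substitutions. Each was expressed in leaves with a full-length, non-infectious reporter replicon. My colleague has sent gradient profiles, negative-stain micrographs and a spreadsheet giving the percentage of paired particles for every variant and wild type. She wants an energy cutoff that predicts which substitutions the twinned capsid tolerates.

Before fitting anything, I need to know what those percentages contain. DNA this long allows doubles, in which two complete shells sit together without fusing. A variant with a useless interface could score highly, and I would be teaching the model that an essential contact costs nothing to lose. The gradients cannot protect me, since they mostly report how much protein accompanies the DNA.

So I will return to the micrographs. After setting criteria on the co-processed wild type, I will hide the sample names and accept only pairs with a straight, edge-to-edge junction as geminates, G. Pairs with two rounded contours go under D, singles under I, and uncertain objects in their own column. I will fit against G/(G + D + I), relative to wild type, and keep G/(G + D) beside it.

Where the seam is unreadable, I will request class averages and leave that variant out for now. Little is known about how different interface mutants behave, so I cannot assume that all eight make doubles. Meanwhile, nothing gets labelled "tolerated".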